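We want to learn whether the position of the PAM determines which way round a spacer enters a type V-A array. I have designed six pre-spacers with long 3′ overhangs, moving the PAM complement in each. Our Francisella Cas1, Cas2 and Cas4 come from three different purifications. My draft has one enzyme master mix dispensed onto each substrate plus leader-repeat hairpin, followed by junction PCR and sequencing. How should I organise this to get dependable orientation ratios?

Your ratios depend on having real integration products, and that master mix will probably yield none you can detect. Separately purified Cas1 can block Cas4, so the overhangs stay too long. PCR might then amplify mostly background.

Split the reaction in two. Use 20 mM HEPES pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. Treat each substrate, at 10 nM, with only Cas4, starting at 5 µM for 30 minutes at 18 °C. Adjust dose and time using labelled DNA until a shortened species persists. Afterwards, add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin. Allow 30 minutes at 30 °C, then quench with EDTA and proteinase K.

Confirm products by denaturing PAGE before making libraries, alongside master-mix, no-Cas4 and pre-trimmed controls. Read the junctions for both PAM removal and direction, since neither is established for Cas4-pretreated DNA. To see whether pretreatment shapes your ratios, repeat with a co-expressed, co-purified complex, which can also integrate untrimmed substrates.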